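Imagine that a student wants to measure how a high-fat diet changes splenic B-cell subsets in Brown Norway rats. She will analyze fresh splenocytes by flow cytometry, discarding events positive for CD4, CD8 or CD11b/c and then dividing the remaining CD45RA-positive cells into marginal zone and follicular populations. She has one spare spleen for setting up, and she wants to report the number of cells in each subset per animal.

**Question 1. Which part of her gating needs testing first?**

The CD4 exclusion does. Marginal zone B cells can carry CD4, as most do in LEW rats, where this gate discards about half of them or more. That has not been established for Brown Norway rats, so she should look before relying on the gate.

**Question 2. How should she use the spare spleen?**

She should stain unseparated cells for CD4, CD45RA, HIS57 and TCR, with an isotype control. After excluding doublets, she should examine CD4 on the CD45RA-positive, HIS57-positive cells, using T cells as the positive reference. If the T cells stain and these B cells do not, she should try clone OX-35.

**Question 3. What should she do with the result?**

If the marginal zone cells remain negative with OX-35, her gate is probably safe for this material. If they stain, or she cannot run the test, she should drop CD4 from the exclusion, first trying CD3 or TCR alongside CD11b/c, and compare subset counts with and without the new dump before starting the diet groups.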